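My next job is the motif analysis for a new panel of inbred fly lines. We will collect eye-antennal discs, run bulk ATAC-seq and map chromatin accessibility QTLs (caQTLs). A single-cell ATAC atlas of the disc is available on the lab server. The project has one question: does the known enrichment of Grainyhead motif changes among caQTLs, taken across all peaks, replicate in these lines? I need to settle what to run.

Should I use the atlas to divide the peaks? In this disc, testing within the regions characteristic of each cell population, against controls from the same regions, brings out motifs that a pooled test overlooks. If I were compiling a list of possible regulators, I would add those tests, correct across motifs and sets, and carry the extras forward as candidates.

But my question names one motif in advance, and the claim to be replicated concerns all peaks together. The pooled test measures exactly that, and Grainyhead is a strong signal that it detects. Finding dozens of other motifs would not change whether this enrichment replicates.

So I need the caQTLs and a random sample of control SNPs in peaks, with association FDR above 0.95. I will score both alleles with Cluster-Buster and count Grainyhead score changes greater than 3 in either direction. Then I will run a single Fisher's exact test across all peaks and report the odds ratio with its confidence interval.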